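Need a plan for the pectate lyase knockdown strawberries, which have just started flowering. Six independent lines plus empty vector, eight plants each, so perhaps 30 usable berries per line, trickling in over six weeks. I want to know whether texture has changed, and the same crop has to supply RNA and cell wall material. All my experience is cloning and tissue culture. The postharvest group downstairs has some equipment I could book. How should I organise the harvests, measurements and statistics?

Book a texture analyser downstairs, test each berry on its picking day, and treat the plant as your replicate.

- Randomise plant positions now, tag flowers as they open and brush pollinate. Pick daily at a fixed stage, such as first fully red, recording plant, weight, truss position and days from flowering.
- Practise on shop fruit, starting with a 3 mm flat probe at 1 mm/s to 5 mm deep. Puncture opposite sides at room temperature and average the peak forces. If they only have a non-destructive compression tester, it may blur skin and flesh and miss differences between lines. As a check, have a trained assessor, blind to line, hand score skin and flesh on separate nine-point scales after each compression reading.
- Immediately cut away the wounds, remove the achenes and freeze the flesh in liquid nitrogen. Store each berry separately at minus 80 °C.
- Make four pools per line from two plants each. Grind frozen and split, allowing about 0.5 g for CTAB RNA extraction and 10 g for cell walls. Confirm knockdown by qPCR, then compare pectin solubility in the strongest two or three lines and the control.
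- Fit a mixed model with line fixed, plant and harvest date random, and weight as a covariate. Compare lines with empty vector using Dunnett's test.

With only about four berries per plant, skip storage tests and extra ripening stages, but add any spare control plants. The convincing result is several independent lines whose firmness tracks their knockdown.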